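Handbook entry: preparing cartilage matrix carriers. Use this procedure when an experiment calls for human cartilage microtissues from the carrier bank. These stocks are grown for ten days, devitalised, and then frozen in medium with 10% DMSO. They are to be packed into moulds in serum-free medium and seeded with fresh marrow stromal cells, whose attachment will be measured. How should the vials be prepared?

1. Thaw the carriers at 37 °C and transfer them directly into serum-free medium. They were devitalised before freezing, so they contain no living cells for the transfer to injure.
2. Confirm from the label that the vial belongs to the carrier bank. Living cartilage microtissues lose their surface cells when handled this way, and fuse with glycosaminoglycan-poor seams. Those stocks need warm washes through 90%, 50% and 10% serum, which would rescue nothing in a carrier.
3. Let the carriers settle, remove the liquid and rinse several times in fresh medium. Ordinary rinsing clears the DMSO before the stromal cells meet it.
4. Pack equal amounts into each mould, so that the available attachment surface is comparable. Keep one mould unseeded to measure background, since devitalised tissue can retain DNA and take up dead-cell dyes.
5. Add the fresh cells and measure attachment as planned. For this bank, use direct thawing and routine rinses, with no serum series.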